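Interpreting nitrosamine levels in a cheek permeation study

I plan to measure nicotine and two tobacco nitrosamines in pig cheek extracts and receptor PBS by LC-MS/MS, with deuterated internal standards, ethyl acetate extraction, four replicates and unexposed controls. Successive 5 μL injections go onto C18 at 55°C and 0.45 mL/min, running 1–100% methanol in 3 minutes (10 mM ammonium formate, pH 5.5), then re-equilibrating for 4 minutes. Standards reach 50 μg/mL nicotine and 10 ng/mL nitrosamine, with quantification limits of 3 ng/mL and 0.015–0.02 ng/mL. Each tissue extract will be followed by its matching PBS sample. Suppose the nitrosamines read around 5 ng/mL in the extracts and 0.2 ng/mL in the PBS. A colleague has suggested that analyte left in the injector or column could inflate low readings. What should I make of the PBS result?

Let's start with the needle, valve and column, since every PBS sample follows a richer extract through them. To produce 0.2 ng/mL after 5 ng/mL, we would need 4% carryover. A working autosampler with a needle wash typically leaves roughly 0.1% or less, giving us 0.005 ng/mL, which is below the quantification limit and only 2.5% of the PBS reading. Even the top nitrosamine standard would leave just 0.01 ng/mL. These small, fairly polar molecules also have little reason to linger on warm C18 taken to 100% methanol, and four minutes of re-equilibration gives us 1.8 mL, several volumes of a typical narrow column.

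Nicotine is stickier, because it is partly or mostly protonated at pH 5.5 and can cling to silanols, and we have far more of it. But carried-over nicotine appears in its own mass transition, so we would watch for it in low nicotine readings. Could our reagents turn it into nitrosamines? That needs a nitrosating agent, usually nitrite in acid, and PBS, ethyl acetate, methanol and ammonium formate supply none. A few minutes at 55°C won't change that.

We should also ask what the deuterated standards bring with them, since they can contain a little unlabelled analyte. That contribution, like background from tissue, solvent or plasticware, would appear at a similar level in the unexposed controls, so we already have it covered. Meanwhile, the same standards correct for extraction losses and ion suppression from salts.

With those controls clean, we should take the 0.2 ng/mL as real nitrosamine that crossed the cheek tissue into the receptor fluid. It is 10–13 times the quantification limit, and plausible carryover would contribute only a few percent of it. One blank injected after the top standard would document that for your colleague, and the planned injection order can stay.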